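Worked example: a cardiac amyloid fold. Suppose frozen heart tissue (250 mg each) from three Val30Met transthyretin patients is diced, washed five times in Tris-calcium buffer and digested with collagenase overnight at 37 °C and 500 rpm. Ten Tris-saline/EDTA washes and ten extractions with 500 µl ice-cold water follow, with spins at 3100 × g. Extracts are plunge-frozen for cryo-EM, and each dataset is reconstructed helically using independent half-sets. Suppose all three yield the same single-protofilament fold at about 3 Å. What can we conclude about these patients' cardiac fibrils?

Could the long extraction have remodelled the fibrils? Collagenase targets the surrounding collagen, while amyloid cores resist proteolysis and are held by extensive hydrogen bonding and tightly packed side chains. Shaking and washing may shorten fibrils or disperse bundles, but fragments retain their fold. Refolding would require the core to come apart and reassemble, which is implausible in these mild buffers or ice-cold water. At about 3 Å, the chain can be traced and most side chains assigned, so agreement among three separate reconstructions is meaningful. The predominant extracted fibrils in all three patients therefore share one single-protofilament transthyretin fold, representing the core structure present in their hearts.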